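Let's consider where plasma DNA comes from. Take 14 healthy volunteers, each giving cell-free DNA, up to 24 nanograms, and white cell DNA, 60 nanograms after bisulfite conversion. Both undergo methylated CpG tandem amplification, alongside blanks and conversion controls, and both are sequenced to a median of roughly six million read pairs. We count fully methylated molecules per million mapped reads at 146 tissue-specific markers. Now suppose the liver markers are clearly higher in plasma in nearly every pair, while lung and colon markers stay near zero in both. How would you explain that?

We are counting rare molecules, so sequencing depth deserves a thought: a deeper library has more chances to register a marker that a shallower one misses. To explain this pattern, however, plasma would need substantially greater effective depth in nearly every pair. Both sample types have a median of roughly six million read pairs, and we express counts per million mapped reads, so the remaining variation should mostly add scatter. The white cell libraries also start with more DNA, giving them at least as good a chance of containing a rare methylated molecule. Finally, a general detection advantage would lift the background at lung and colon markers too, and those stay near zero. Depth does not account for a consistent rise confined to liver markers.

We can therefore read the result biologically. White cell DNA represents blood cells alone, whereas plasma collects fragments from dying cells around the body, which retain the methylation of their source. The liver is large, turns over cells continually and has porous sinusoids that give released DNA direct access to blood. Colon epithelium turns over faster, but sheds mostly into the gut lumen, and much lung debris is cleared locally or through the airways.

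We conclude that the liver makes a detectable contribution to healthy plasma DNA, on top of the dominant share from blood cells, while lung and colon contribute too little to stand out in this assay.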